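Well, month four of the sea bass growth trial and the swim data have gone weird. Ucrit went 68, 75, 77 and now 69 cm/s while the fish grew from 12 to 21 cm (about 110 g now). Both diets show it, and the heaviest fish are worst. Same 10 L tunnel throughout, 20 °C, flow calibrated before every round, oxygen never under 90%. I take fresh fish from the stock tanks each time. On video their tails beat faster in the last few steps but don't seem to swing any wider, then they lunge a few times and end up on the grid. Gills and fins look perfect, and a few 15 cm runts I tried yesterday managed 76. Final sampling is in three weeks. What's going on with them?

They have most likely outgrown the tunnel. A typical 10 L working section is about 10 × 10 × 40 cm, so a 21 cm bass fills roughly 9% of the cross section, with little room to burst and coast. Confinement can lower Ucrit even below the usual 10% limit and with the tail clearing the walls. That fits the faster but no wider beats, the lunging, the drop on both diets and the runts' 76.

Two other things could contribute:

- Solid blocking makes water pass a big fish faster than your calibration says. Estimate body cross section as π × width × depth / 4, and apply the Bell and Terhune correction to all rounds. It won't correct for cramped swimming, so much of the loss may remain.
- Fat, tank-reared fish can really be slower. Suspect this if the heaviest for their length still lag when given room.

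Borrow a bigger tunnel now, ideally with a section around 22 × 22 × 85 cm. Aim for about 2% blockage, with 5% as a precautionary ceiling, since the safe limit is uncertain. Swim six to eight large fish in both, in random order with 48 hours' rest and identical steps, plus a few runts as controls. If the large fish improve clearly more than the runts after blocking correction, confinement is confirmed. Use the bigger tunnel for final sampling, and report month four, and possibly month three, as limited by the apparatus.

If you can't get one, compare diets using fish of matched size and call the speeds relative performance. Don't substitute runts, as they won't represent the growth response.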